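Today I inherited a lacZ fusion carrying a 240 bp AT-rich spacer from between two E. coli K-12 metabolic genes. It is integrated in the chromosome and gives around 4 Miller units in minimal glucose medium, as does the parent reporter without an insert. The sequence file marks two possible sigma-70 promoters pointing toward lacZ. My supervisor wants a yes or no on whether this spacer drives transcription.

It is tempting to say that four minus four is nothing. But that assumes the parent's background survives the insertion of 240 bp. The spacer could block transcription arriving from upstream, interrupt an accidental promoter at the cloning site, or change how well the message lasts or is translated. If it halved the background, the other half of my signal would be real promoter activity. Extra cultures would only make the wrong comparison more precise.

What I need is this very spacer with its promoters dead.

First I will map starts by primer extension and inspect both strands for −10 elements, since the annotation may be incomplete. I will watch for a divergent promoter sharing a −10 region, because one change could hit both.

Next I will change the conserved T at −7 to A in each candidate, steering clear of regulator sites and keeping the length and both junctions identical. If the two marked promoters hold up, that means two single mutants and a double. The double is my zero. A single will not serve, because the surviving promoter may fire more once its neighbor stops interfering.

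Then I will grow independent cultures of the intact fusion, all three mutants and the parent together, in the same host background and glucose medium. Activity is the intact mean minus the double-mutant mean. For its standard error, I square the two standard errors, add them and take the root.

If the double mutant is consistently lower, the answer is yes, whatever the parent reads. I would then look for correctly sized in vitro transcripts that vanish with the mutations, expecting faint bands. If it is no lower, I can say only that these elements showed no activity in this medium, as I might have missed the real promoter.

I cannot predict which way this spacer shifts the background. Today's answer to my supervisor is "unresolved."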